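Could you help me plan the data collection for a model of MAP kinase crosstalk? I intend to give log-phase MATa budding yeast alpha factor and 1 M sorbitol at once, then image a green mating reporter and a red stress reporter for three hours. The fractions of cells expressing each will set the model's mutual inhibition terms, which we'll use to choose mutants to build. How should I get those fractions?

The usual approach classifies every cell by color, which could fit death as inhibition. With 10 µM alpha factor, 1 M sorbitol kills about a third within two hours, and death can produce spurious red signal. Add 0.75 M KCl and 10 µM alpha factor together instead. This recipe differs in both chemistry and osmotic strength, and gives about fivefold less death. Count deaths with 0.01% methylene blue before treatment, at two hours and at the end. Check red signal against identically treated, unstained, reporter-free cells. Exclude dead cells independently of both reporters, then fit.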